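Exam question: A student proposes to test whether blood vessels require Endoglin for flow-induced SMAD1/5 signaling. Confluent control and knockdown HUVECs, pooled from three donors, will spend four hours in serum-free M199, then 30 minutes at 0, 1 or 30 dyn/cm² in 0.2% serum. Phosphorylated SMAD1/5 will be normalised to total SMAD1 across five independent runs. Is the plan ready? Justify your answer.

Model answer: Unequal cell recovery from the slides is a natural concern, but normalising to total SMAD1 deals with it.

The weakness is that a conclusion about well-supplied cells will rest on deprived ones. Where a signal molecule is rare, losing a protein that helps catch it is costly. Where it is abundant, the receptor may manage alone.

Here the catcher is Endoglin and the molecule is BMP9, which circulates at about 0.5–15 ng/mL. Diluting serum 500-fold leaves 1–30 pg/mL, short of the 50 or so needed for half-maximal ALK1 activation. Probably for this reason, the plan will show a blunted response and exaggerate the requirement.

It is therefore not ready. In 20% serum, knockdown makes no detectable difference at 30 minutes and increases pSMAD1/5 at 24 hours, a reversal that the dilution arithmetic cannot predict. The student should make unstarved cells in complete 20% serum medium the principal condition and collect both times. Long runs should reach 30 dyn/cm² through an hour at 2.5, then 30 minutes each at 5, 10 and 20. The starved slides become a secondary comparison, and a requirement should be claimed only if knockdown cells fall below their matched controls in rich medium.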